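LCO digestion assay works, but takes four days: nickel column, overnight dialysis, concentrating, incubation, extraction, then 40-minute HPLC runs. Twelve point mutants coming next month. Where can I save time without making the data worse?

The safest savings are replacing dialysis with dilution or desalting, dropping the concentration step and purifying in parallel. That should get a batch down to about two days, with HPLC as the bottleneck.

- Purify six or seven proteins at once on 100 to 200 µL of nickel resin each, eluting in small volumes. Use fresh resin for each mutant, because a trace of wild type can make a dead mutant look active.
- Skip buffer exchange if the assay dilutes the imidazole to a few millimolar. Immediately mix each eluate with an equal volume of glycerol, adjust to pH 7, quantify against BSA on the gel and use it fresh. Match imidazole across reactions and check that your assay pH holds. If you need more eluate than that allows, exchange buffer on spin desalting columns, which takes about ten minutes.
- Skip concentrating unless a mutant is very weak or dilute. Even 0.1 mg/mL of a 35 kDa protein is about 3 µM, usually ample.
- If you incubate overnight, try more enzyme for one or two hours, keeping conversion below about 20% so that differences between mutants remain visible.
- Try replacing extraction with an equal volume of methanol, a hard spin and direct injection. Confirm that this stops the reaction and preserves recovery and peak shape. If you lose too much signal, keep extracting, but in batches.
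- Trim the gradient to the region where substrate and product elute, keeping the wash and re-equilibration. A short core-shell C18 column often allows runs of 10 to 15 minutes. If you have an autosampler, simply running overnight may be enough, since 24 of your current runs take 16 hours.

I'd purify, desalt if needed and quantify on day one, then incubate and start the HPLC on day two. Screen all twelve at one substrate concentration and two time points, reserving full kinetics for the interesting ones.

Keep the gel, the protein measurement, a blank without enzyme and a wild type purified alongside every batch, and confirm differences with an independent prep.

Before the mutants arrive, split one wild-type eluate between the old and new workflows. If specific activity and product ratios agree within your usual scatter, switch. Test a frozen aliquot too, because if it retains activity you can purify everything first and assay it together.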